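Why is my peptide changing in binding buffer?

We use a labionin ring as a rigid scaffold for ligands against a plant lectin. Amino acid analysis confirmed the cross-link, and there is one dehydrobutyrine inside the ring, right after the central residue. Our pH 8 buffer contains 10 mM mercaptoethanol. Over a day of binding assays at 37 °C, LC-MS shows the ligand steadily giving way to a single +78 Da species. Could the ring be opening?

Leave out the mercaptoethanol, and suspect addition to dehydrobutyrine in an intact ring. This residue barely reacts in linear peptides under such conditions, and yours looks sheltered by a quaternary carbon. However, an adjacent labionin can activate it, probably through local distortion, enough to convert well over half in five hours.

This is known from just one scaffold. To test yours, incubate it alongside a dehydrated linear analog in the original buffer, and compare adduct/(adduct + parent) at one and five hours. Much faster labeling of the ring supports activation.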